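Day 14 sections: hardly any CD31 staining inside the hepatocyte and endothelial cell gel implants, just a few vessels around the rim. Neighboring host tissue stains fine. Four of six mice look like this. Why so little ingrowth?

Most likely the gel is too dense or slow to degrade, so vessels stall at the rim. Lower its concentration, or try fibrin at 3 to 5 mg/mL.

Next is early core hypoxia, since hepatocytes consume so much oxygen. Keep implants under about 1 mm thick and reduce the hepatocyte load. Endothelial networks also regress without support, so add fibroblasts or MSCs, around one per four endothelial cells.

H&E on adjacent sections should separate these: intact gel without host cells suggests the matrix, a dead center suggests hypoxia, and healthy cells without lumens suggest missing support. If your endothelium is human, also stain for human CD31, because a mouse-specific antibody would miss it.

Should those changes fail, implant preformed endothelial cords onto the well-vascularized gonadal fat pad.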